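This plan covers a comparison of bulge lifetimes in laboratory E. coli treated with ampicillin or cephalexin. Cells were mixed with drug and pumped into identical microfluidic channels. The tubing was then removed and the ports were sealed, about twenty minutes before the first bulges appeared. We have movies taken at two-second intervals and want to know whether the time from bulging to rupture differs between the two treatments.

Perfusion during imaging can lengthen apparent lifetimes by pulling off bulges, which then persist without growing. These channels were sealed before any bulge formed, so no bulge experienced flow, and both treatments share one platform. We therefore need no additional flow control and will use ordinary survival analysis.

We will time each bulge from a radius of 0.2 μm to rupture, censoring those lost from view or intact at the last frame. We will report medians with bootstrap intervals and compare the treatments directly by a log-rank test.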